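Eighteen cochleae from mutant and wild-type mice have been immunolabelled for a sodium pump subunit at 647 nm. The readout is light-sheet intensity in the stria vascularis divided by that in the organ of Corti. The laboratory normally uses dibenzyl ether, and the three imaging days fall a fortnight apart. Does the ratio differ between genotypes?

Clear a separate batch for each imaging day, without rocking, and image within a week. To see why, let S and C be true strial and organ of Corti labelling. With ordinary background removed, you measure

R = S/C + A(t)/C,

where A(t) is nonspecific strial fluorescence after time t in dibenzyl ether. Stable dyes preserve only S and C. After one to two weeks, A grows at 647 and especially 790 nm, and can exceed S, more than doubling R. Hence keep t short, or clear in ethyl cinnamate, where background holds for several weeks. The onset is loosely established, so confirm it with no-primary controls.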